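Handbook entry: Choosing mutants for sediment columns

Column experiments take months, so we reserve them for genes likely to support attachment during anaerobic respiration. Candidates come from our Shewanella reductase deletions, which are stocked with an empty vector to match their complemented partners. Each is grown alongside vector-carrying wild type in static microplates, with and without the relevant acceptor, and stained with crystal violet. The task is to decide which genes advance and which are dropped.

Most people would rank candidates by whole-well fold change. That can discard the right gene, because an empty vector may swell the air–liquid ring until a response on the bottom barely moves the total.

1. Include plasmid-free wild type and deletions, with and without acceptor. They test each gene free of vector and selection effects, whose generality is unknown.
2. Choose bottom response as the ranking measure beforehand, since anaerobic attachment may be concentrated there.
3. Photograph dried, stained wells from beside and beneath, and score both regions before extraction destroys that information.
4. Where rings are heavy or uneven across strains, quantify the bottom from the images. Extracting it separately is unvalidated, so first verify that doing so clears the bottom, preserves the ring and yields fractions that add up to parallel whole-well values.
5. Use totals where rings are modest or effects are large, because the response then remains visible.
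6. Advance genes whose deletion weakens the bottom response. Never drop one on flat totals from heavily ringed wells, which cannot establish that nothing changed.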